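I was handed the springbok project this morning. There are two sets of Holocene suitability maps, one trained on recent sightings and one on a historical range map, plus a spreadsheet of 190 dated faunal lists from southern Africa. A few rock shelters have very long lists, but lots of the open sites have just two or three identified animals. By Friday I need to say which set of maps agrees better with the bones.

My instinct is to drop the thin lists, but where are they? If they sit in predicted-unsuitable country, I lose correct absences along with missed presences. Specificity, AUC and the true skill statistic could then sink while sensitivity and precision climb, with the maps unchanged. That expectation rests on little evidence, so I'll tabulate the share predicted suitable for poor and rich sites, presences and absences separately. Keeping the modern thresholds, I'll score everything, then lift the minimum one species at a time towards ten while both classes remain plentiful. What I want from filtering is to see whether the same maps keep winning.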